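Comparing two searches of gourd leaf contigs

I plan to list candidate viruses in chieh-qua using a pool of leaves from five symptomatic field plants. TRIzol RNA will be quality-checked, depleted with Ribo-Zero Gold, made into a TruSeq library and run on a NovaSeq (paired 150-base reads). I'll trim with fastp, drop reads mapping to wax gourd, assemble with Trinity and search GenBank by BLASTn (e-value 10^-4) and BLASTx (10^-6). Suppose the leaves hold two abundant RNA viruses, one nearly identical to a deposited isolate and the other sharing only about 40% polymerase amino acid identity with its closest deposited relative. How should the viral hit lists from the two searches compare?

Let's start with what differs between our two searches. They receive the same contigs, but BLASTn compares bases, while BLASTx compares translations and gives credit for conservative amino acid substitutions. A nearly identical virus is easy either way. At 40% polymerase identity, however, synonymous sites are largely scrambled, so we have few exact nucleotide seeds and little to extend them through. The protein alignment can still run for hundreds of residues.

Could the unequal cutoffs reverse that? BLASTx has the stricter threshold, and the databases differ in size, so the e-values aren't directly comparable. But a long polymerase alignment at 40% identity should clear 10^-6 by tens of orders of magnitude. We would need very short fragments for the threshold to matter, and an abundant virus should assemble into long contigs.

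We should also ask whether library or assembly artefacts could pose as viruses. Sharing an assembly doesn't cancel every error, since a frameshift hurts BLASTx more, and a contaminant could appear in both lists. Yet deep Illumina coverage makes consensus frameshifts uncommon, and random errors won't invent a long, coherent polymerase gene. Chimeras or stray reads might add minor entries, but they are unlikely to erase or mimic either abundant virus.

So we expect both searches to find the familiar virus, with near-total identity, and only BLASTx to find the divergent one convincingly. BLASTn will probably give that virus no hit, or at most a short, weak match around a conserved motif. Counted by virus, the BLASTx list should contain the BLASTn list plus the divergent candidate, although individual noncoding fragments may appear only in BLASTn. We should keep the combined list, and absence from BLASTn is no reason to discard the second virus.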